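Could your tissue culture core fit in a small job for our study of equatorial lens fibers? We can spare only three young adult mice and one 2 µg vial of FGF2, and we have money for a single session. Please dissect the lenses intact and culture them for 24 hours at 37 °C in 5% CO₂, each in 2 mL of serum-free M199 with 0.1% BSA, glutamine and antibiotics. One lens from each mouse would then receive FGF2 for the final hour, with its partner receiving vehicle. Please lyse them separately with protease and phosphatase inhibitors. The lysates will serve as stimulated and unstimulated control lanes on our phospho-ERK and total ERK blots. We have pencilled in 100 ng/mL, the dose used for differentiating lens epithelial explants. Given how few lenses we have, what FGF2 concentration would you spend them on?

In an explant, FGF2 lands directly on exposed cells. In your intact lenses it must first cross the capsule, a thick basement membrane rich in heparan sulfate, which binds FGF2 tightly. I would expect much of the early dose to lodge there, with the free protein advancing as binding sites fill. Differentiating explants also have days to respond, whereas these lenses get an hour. Those days are needed for differentiation, though, whereas ERK is phosphorylated within minutes of FGF2 reaching its receptors. The capsule normally lets growth factors through, and a large bath at 100 ng/mL supplies a generous excess, so I see no need to go higher.

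Is there a reason to go lower? There would be if these lenses had to stand in for normal tissue in your fiber study. A dose chosen to force differentiation could distort the very cells you wanted to describe. But you have asked for lysates to serve as blot controls, and nobody will examine the fibers. A strong, unphysiological response is exactly what the stimulated lane should show. A titration would only leave you with one pair at each dose and perhaps fewer useful lysates.

I would spend the lenses on 100 ng/mL for the final hour, as pencilled in, with each partner receiving vehicle. Three 2 mL wells need 600 ng in total, so your vial covers the session comfortably.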